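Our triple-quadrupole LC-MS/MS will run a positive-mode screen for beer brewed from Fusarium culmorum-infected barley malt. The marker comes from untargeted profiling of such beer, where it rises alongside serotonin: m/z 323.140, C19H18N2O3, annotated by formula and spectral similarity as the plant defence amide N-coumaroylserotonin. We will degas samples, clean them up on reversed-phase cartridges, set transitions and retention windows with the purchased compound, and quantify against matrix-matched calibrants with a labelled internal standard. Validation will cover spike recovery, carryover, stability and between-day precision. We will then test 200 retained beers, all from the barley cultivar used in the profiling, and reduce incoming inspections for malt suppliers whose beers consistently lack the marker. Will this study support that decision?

Beer suppresses electrospray signals, and cartridges lose some analyte, but matrix-matched calibrants and a labelled internal standard should correct for both. Cultivars can differ in their defence chemistry, but all 200 beers share the profiling cultivar, so that concern falls away too. Decay in retained bottles could create negatives, though the stability work should reveal it if it reflects their storage.

All of those checks, however, concern the compound we buy. The peak that tracks infection has only a formula and a similar spectrum, and nothing in the plan shows that the two are the same molecule. Protonated C19H18N2O3 comes to 323.139, which fits, but fits every isomer equally. N-caffeoyltryptamine has that formula, as do the cis and trans forms and positional isomers of coumaroylserotonin. Fragmentation might exclude the first, yet the others could give nearly identical spectra at different retention times. The accompanying rise in serotonin makes the annotation plausible, but a general boost to tryptophan metabolism could raise several related compounds together.

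Suppose the real marker is one of those relatives. We would set our windows and transitions on the purchased compound, spike that same compound into beer, and obtain excellent recovery and precision. Meanwhile, the natural marker could elute outside the window or fragment through other transitions. Infected beers would read as negative, and because we reward absence, we would relax inspections on suppliers who need them. Testing 200 beers of unknown infection status would not expose this, since a run of blanks would simply look like good malt.

As designed, the study cannot yet support reducing inspections. The annotation may well be right, but I am sure this validation would not establish it. We should first run the original infected beer and the standard, separately and mixed, under the profiling conditions, requiring one coeluting peak and matching fragment ratios. We should then confirm that the finished screen separates unspiked beers from known infected and clean malt before trusting any negative.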